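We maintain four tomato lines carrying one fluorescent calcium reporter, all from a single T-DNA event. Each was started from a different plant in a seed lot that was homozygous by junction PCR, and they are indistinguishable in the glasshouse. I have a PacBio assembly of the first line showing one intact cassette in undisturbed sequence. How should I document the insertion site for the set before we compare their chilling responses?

Your four lines had four founders, and you have sequenced descendants of only one. A PCR-homozygous lot can contain versions of the locus with and without a large neighbouring rearrangement, whose effects might appear only on chilling.

Obtain long reads from the other three, using the generation you will chill, and assemble each separately. Inspect several hundred kilobases on both sides for depth around 1.5 or 2 times the genome median, since long duplications can leave the immediate flanks looking normal. Resolve breakpoints with split reads. Until then, record those three as homozygous with flanking structure undetermined.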